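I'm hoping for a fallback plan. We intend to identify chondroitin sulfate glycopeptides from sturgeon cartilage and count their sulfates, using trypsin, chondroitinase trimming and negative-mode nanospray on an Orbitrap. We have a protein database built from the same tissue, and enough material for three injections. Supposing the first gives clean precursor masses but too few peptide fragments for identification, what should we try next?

Missing database entries would be the obvious suspect in an unusual fish, but your tissue-matched sequences make that less likely.

Notice instead that your method shelters one part of the molecule at the expense of reading another. Such a trade pays only if the sheltered part would otherwise vanish before being measured. A group that cannot withstand collisions may still withstand ionization, probably because the latter can be far gentler.

Negative mode is your shelter, and poor peptide sequencing is its price. Further tuning in that polarity could consume both remaining injections and leave the masses anonymous.

Try positive mode next. Trimmed chondroitin sulfate glycopeptides of about 6 to 18 sugars appear to keep most of their sulfate in gentle positive nanospray, with the extensive loss coming during HCD. Start with 0.2% formic acid and 1.8 kV. Use HCD at 30% and 40% for the peptide, requiring at least three b/y ions, and obtain the sulfate total from the intact MS1 mass.

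I expect this to carry over to sturgeon, but check it. Overlay precursor traces separated by 79.9568 Da. Distinct peaks support real glycoforms, while identical profiles suggest source loss. If that looks substantial, treat the counts as minimums and spend the last injection on softer settings.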